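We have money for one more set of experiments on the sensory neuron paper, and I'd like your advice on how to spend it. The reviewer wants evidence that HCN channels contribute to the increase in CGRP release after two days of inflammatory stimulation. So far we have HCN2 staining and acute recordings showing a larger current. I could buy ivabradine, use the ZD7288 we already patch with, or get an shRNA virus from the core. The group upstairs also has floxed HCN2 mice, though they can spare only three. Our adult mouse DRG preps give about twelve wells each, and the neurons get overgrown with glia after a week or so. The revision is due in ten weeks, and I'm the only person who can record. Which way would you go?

I'd buy ivabradine and spend the rest on independent DRG preps. The reviewer asked whether HCN channels contribute, and pharmacology can answer that in ten weeks with little recording.

Split each prep into control and inflamed cultures, each with vehicle or ivabradine, in triplicate. After the two days, apply 10 to 30 µM for 30 minutes before and throughout release. Collect basal and stimulated samples, then lyse the cells so you can express release as a fraction of total CGRP. Keep your original stimulus if it's mild, but strong potassium depolarisation can bypass any HCN contribution. Aim for five or six preps, testing the interaction between inflammation and drug with prep as the replicate.

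Spend a couple of recording days finding the lowest concentration that strongly blocks the current in your release buffer, since ivabradine also affects sodium and potassium channels at these doses. Your ZD7288, at about 10 µM, makes a cheap confirmation, though it has selectivity problems too.

If your claim is that HCN activity drives sensitisation, include the blocker throughout the two days instead. Some blockers lose potency in culture medium, even without serum, so first check whether yours does. Record with drug incubated in your medium for 15 minutes and for two days with cells, against drug-free medium, and raise the dose only if block falls. Without that check, unchanged release would be inconclusive.

I'd choose shRNA only if the reviewer insists on HCN2 specifically, because knockdown plus stimulation runs into your glial overgrowth. The floxed mice need Cre delivery, with the same delay, and three leave no room for failure. Word the conclusion as HCN channels, with HCN2 the likely candidate.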